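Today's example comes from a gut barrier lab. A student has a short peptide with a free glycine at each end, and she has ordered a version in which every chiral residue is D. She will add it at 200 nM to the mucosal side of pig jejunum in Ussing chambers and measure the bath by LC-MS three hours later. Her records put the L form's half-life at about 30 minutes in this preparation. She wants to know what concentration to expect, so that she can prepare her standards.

You might say nearly 200 nM, since peptidases handle D-residues poorly. But look at the ends. Glycine is achiral, so those residues are the same in both versions. Brush-border enzymes can still trim them, and you cannot rely on the D-residues next door to prevent it.

Once you see an unblocked terminal glycine, take the L form's half-life in comparable tissue and provisionally double it. That gives her 60 minutes. With no L data, she could start from about 80.

The fraction remaining is 2^(−t/half-life), with t counted from dosing. Three hours is three half-lives, which leaves one eighth, or 25 nM. Now halve and double that half-life for a margin. At 30 and 120 minutes, she would have about 3 and 70 nM.

Her standards should therefore run from 2 nM to above 200 nM, and the lowest level must still be measurable after quench dilution.

Next, she should monitor the products trimmed at the N-terminus, at the C-terminus and at both. The D version may favor a different fragment, so the old method could miss its main product. If she measures activity too, she should test those fragments together with the parent. They may inhibit it, although their importance at naturally formed levels is uncertain.

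The doubling rests on thin evidence, and results differ between labs, so she needs a pilot, as would you. Sample at 0, 20, 40, 60, 90 and 120 minutes. Fit the natural logarithm of concentration against time, and take −0.693/slope as the half-life. Look for curvature before extrapolating, and confirm that fragments rise, because uptake and adsorption also remove peptide.

Finally, remember that rates shift with tissue condition and with area per bath volume. Never carry this factor over to capped or cyclic peptides, or to those with D-residues at both ends. They may last far longer.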